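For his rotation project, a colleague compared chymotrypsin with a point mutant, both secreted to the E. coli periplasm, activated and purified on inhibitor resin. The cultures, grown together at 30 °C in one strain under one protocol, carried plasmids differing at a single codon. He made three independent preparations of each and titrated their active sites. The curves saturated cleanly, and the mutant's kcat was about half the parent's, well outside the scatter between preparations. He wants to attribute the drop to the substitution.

His reading is sound. A kcat difference becomes doubtful when hard-to-fold enzymes come from differently coded genes or different expression temperatures, because these can alter apparent turnover even after affinity purification. Here the plasmids differ only at the mutated codon and the cultures grew together, so that explanation is absent.

He should go ahead with the usual Michaelis–Menten analysis, divide each Vmax by its active-site concentration, and report the mutant-to-parent ratio with its uncertainty across preparations. He can state that the substitution roughly halves turnover on this substrate.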